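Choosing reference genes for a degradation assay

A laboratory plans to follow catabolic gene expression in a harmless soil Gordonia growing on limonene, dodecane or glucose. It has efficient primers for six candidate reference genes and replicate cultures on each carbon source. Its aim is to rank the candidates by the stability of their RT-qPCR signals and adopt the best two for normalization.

A stability ranking requires intact RNA, because uneven degradation can make a steady gene look variable. Although Gordonia has a waxy envelope, concentrated lysozyme opens it reliably. Digest about 10 mg of wet cells in 100 µL of 40 mg/mL lysozyme at 37 °C for one hour, omitting detergent, then purify with a silica column kit. Steel bead beating, or TRIzol after digestion, seldom delivers intact material. Before ranking, inspect the ribosomal bands on a gel and compare with cells stabilized at harvest, since subtle expression shifts during digestion have not been ruled out.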